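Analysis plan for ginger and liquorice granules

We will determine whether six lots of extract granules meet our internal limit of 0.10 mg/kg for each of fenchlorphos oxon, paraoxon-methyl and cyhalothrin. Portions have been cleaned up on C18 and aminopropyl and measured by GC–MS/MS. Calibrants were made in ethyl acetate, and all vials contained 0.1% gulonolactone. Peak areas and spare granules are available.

No lot will pass on the existing calibration until recovery is checked. Both oxons can read roughly 50% low in herbal matrix, contrary to the expected enhancement. Adding gulonolactone throughout does not guarantee equal response, because it may interact with matrix to suppress them even as it improves cyhalothrin. Lots with either oxon above about 0.05 mg/kg will therefore be held as possible exceedances.

Support for this effect is limited to one preparation, so we will measure it in our granules. Solvent standards (A), post-cleanup spikes (B) and pre-extraction spikes (C), equivalent to 0.05, 0.10 and 0.20 mg/kg, will be run in triplicate with and without gulonolactone. After subtraction of unspiked responses, low B/A will direct us to calibration or protectant, and low C/B to sample preparation.

Each analyte must achieve C/A of 70–120% with RSD no greater than 20%. Those that fail will move to protectant-free injection, matrix-matched calibration or standard addition. An independent 0.10 mg/kg spike must confirm the choice before we remeasure the lots.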